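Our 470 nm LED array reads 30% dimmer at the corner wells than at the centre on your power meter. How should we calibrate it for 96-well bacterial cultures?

I'd map all 96 positions, then even out the light. Warm the array up for 20 minutes, set the meter to 470 nm, and measure at culture height through a well-sized aperture, with your usual lid or plate bottom in the light path.

If the LEDs are individually adjustable, dim each to match the weakest and remeasure, aiming for ±5%. Otherwise, add a diffuser and reflective side walls, raising the array if needed. Failing that, use the inner 60 wells and randomise positions.

Then run one culture across a whole plate at about half-maximal induction, since saturating light hides unevenness. Use black-walled plates to limit spillover. If GFP/OD or your equivalent still varies at the edges, suspect evaporation or temperature, and fill the outer wells with medium.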